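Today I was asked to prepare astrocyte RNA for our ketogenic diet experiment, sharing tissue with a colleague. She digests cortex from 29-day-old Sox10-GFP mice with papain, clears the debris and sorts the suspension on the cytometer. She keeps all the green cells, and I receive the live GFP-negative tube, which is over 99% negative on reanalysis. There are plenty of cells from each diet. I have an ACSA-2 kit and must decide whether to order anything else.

Cortex at this age makes me think of O4-positive oligodendroglia. In a whole suspension they can follow astrocytes through ACSA-2 selection, probably by sharing the antigen, and end up as about a third of the product. If I were starting there, I would order anti-O4 beads and deplete first.

However, my starting material is the Sox10-GFP-negative fraction. Sox10 marks the oligodendrocyte lineage, including its O4-positive stages, so those cells have already gone into my colleague's tube. Depleting again would only add handling to cells that have just been through a sorter. The kit alone will do.

I will pellet the cells at 300 × g for 10 minutes and give them 10 minutes of cold Fc block. Next come 15 minutes with ACSA-2 beads, at 10 µL per 100 µL final volume. After washing, I will enrich over two successive MS columns, eluting each in 1 mL. As always, I will check purity and viability on a few cells from each diet, and the others will be pelleted and lysed immediately.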